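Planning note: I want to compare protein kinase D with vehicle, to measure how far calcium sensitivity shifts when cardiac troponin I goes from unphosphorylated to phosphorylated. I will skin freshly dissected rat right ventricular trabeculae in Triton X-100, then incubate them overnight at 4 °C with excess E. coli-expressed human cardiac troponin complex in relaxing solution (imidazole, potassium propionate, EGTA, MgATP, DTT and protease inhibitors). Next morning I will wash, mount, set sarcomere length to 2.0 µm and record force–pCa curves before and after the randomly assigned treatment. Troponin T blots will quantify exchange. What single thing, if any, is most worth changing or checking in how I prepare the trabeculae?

The expected signal sets the scale. Full phosphorylation of troponin I at serines 23 and 24 typically lowers pCa50 by roughly 0.1–0.3 units. Rundown between curves may contribute a few hundredths, but the randomized vehicle group measures that. Sarcomere length is fixed, and the effects of introducing human troponin are common to both groups. None of these controls, however, establishes that the starting state is unphosphorylated.

Troponin made in E. coli begins without these phosphates, but exchange is incomplete. If 70–80% is replaced and about half of the remaining rat protein is phosphorylated, 10–15% of the total starts phosphorylated. That would trim a shift of 0.2 by about 0.02–0.03, assuming proportionality. The error is modest, and the troponin T blots put a bound on it.

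The recombinant protein could also change overnight. Triton removes membranes and most soluble enzymes, but some kinases remain associated with myofilaments. The exchange solution supplies MgATP, normally at millimolar levels that saturate them, and contains no kinase inhibitor. Cooling from 37 °C to 4 °C might slow them ten- to thirtyfold, yet sixteen hours then equals about 30–100 minutes at body temperature, as long as a deliberate kinase treatment. Excess troponin in the bath offers limited protection, because the incorporated protein stays beside those kinases. Their net activity against retained phosphatases is unknown, but this route could affect most of the troponin I and erase much of the shift. Troponin T blots would still show excellent exchange, and protein kinase D would misleadingly appear weak.

The most consequential risk is therefore phosphorylation during the exchange itself. Simply omitting ATP would put the trabeculae into rigor, a substantial change to make on an unmeasured rate. The best single step is to run a Phos-tag troponin I blot on trabeculae after overnight exchange and before treatment, alongside the input complex, and begin the force experiments only once that baseline is shown to be essentially unphosphorylated.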